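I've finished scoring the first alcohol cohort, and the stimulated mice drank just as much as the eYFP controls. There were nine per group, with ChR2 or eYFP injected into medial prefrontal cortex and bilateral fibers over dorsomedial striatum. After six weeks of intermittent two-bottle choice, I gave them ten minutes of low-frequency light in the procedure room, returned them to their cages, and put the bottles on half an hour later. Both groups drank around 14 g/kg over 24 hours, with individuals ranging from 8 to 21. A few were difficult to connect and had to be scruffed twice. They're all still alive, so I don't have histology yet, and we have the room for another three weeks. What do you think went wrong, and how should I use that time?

My best guess is that the light didn't produce lasting depression, though a 24-hour measurement could also have hidden a real effect. Low-frequency stimulation can weaken these synapses after alcohol exposure, but slice protocols transfer unevenly to awake animals, so check that yours does. Combining it with a D2 antagonist may help by favoring LTD onto D1 neurons, which promote alcohol seeking.

The assay is the next problem. An effect lasting two hours could vanish in a daily total, and nine per group only reliably detects a difference of about 1.4 standard deviations, perhaps 5 g/kg with your spread. Reanalyze each mouse against its last three to six baseline sessions now. Scruffing and changing rooms probably added noise, but I wouldn't exclude mice for that after the fact. Expression and placement remain unknown.

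In week one, keep the drinking schedule going and habituate daily to tethering, ideally in the home cage. Weigh bottles at 30 minutes, 2, 4 and 24 hours, starting at a consistent time early in the dark phase, with an empty cage for spillage. Measure patch cord output. Also take two ChR2 mice for slices, to check expression, placement and whether your protocol depresses the light-evoked response, though success there won't establish that it works in the awake mouse. If nobody can record, do histology anyway. Poor expression or misplaced fibers would mean starting new surgeries straight away.

In week two, give each mouse light and tethered sham sessions in counterbalanced order, with two-hour intake as the prespecified outcome and water intake as a control. An early reduction would point to the original readout or handling as the problem.

Use week three for a replication if that works. Otherwise, try light plus the D2 antagonist, if your animal protocol covers it. Give eYFP mice the drug too, since it can suppress movement and drinking, and run this last because effects may persist. Follow two more drinking sessions, then perfuse everyone and judge placements blind to intake. Treat these results as a pilot for sizing cohort two. Before running that cohort, give a few mice optrodes and record evoked responses for 30 minutes before and after each candidate protocol, against test pulses alone.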